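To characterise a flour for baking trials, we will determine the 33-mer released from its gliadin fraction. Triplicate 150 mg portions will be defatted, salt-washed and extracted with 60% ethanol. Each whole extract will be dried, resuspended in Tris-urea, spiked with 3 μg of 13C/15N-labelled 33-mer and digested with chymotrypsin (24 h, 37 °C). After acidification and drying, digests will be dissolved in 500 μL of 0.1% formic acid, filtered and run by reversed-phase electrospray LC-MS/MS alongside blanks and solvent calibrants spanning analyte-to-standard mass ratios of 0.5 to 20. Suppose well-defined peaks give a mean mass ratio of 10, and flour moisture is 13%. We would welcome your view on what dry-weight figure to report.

I start with the arithmetic: a ratio of 10 against 3 µg of standard means 30 µg of 33-mer. The whole extract was spiked, so no aliquot factor applies, and 30 µg from 150 mg is 200 µg/g as received.

My first concern is ion suppression, since the vial contains urea, Tris and roughly 5–8 mg of digested gliadin, some 200 times the analyte mass. However, urea and salts largely elute well before this peptide, and the 13C/15N standard coelutes with it. Even a fivefold signal loss would affect both alike and preserve the ratio. Suppression would matter if the standard sank into the noise, but the peaks are well defined, so solvent calibrants should serve.

Could anything saturate? The analyte is at 60 µg/mL, roughly 15 µM, against 1.5 µM standard. Electrospray response may flatten there, but again for both together. Detector saturation would selectively clip the larger peak, but nothing suggests it, and calibration extends to twice the observed ratio.

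Dividing 30 µg by 130.5 mg of dry flour, I would report about 230 µg of 33-mer per gram of dry flour, described as released by chymotrypsin from the gliadin fraction.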